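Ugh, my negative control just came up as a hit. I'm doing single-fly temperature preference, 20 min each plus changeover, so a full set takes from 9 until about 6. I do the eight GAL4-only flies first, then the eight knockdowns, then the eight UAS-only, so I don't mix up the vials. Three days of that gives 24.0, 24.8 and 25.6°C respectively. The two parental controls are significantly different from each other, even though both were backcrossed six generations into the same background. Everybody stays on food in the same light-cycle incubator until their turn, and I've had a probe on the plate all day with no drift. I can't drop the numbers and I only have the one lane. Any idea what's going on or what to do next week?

It's very likely time of day. Flies' preferred temperature normally climbs about 1 to 1.5°C through the day, and your genotypes always occupy the same three blocks. The knockdown sits exactly between the controls, as the clock alone would predict.

Next week, shorten the trials and interleave. A lone fly usually settles in about three minutes, so one reading then fits all 24 into the same two hours each afternoon, including changeover. Your lane or a sluggish genotype may need longer, so first compare 3, 10 and 20 minutes in about a dozen flies per genotype.

Run eight rounds of three, one per genotype, shuffling the order within each round. Number the vials beforehand and follow a printed list to avoid mixups. Include time or round in the analysis.

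Meanwhile, plot your existing values against test time. A continuous climb within and across blocks supports the clock, though those data can't cleanly separate it from genotype. If the controls still differ once interleaved, suspect an insertion effect, and require the knockdown to differ from both in the same direction.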